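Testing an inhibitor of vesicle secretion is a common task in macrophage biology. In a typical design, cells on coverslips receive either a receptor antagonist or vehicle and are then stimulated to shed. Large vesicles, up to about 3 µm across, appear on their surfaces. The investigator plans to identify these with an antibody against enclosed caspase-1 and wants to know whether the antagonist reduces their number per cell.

Detergent strength largely determines whether this comparison means anything. Conventional 0.1% Triton X-100 can strip both groups and conceal a drug effect. Even 0.004% Triton combined with 0.01% SDS can lift fixed vesicles away, leaving pits in the cell surface.

After fixation (4% paraformaldehyde in PBS, 45 minutes, 37 °C) and a light rinse, expose all coverslips to 0.0006% Triton and 0.0015% SDS in PBS for 8 minutes at room temperature. Wash just once, adding PBS down the wall of the well. Continue without detergent through a 5% serum block and one hour in each antibody. From confocal stacks, tally positive, DAPI-negative vesicles larger than 0.5 µm and the percentage of cells carrying them.

Only about half the vesicles may survive even this handling, so the tallies underestimate what was originally there. For each group, calculate retention as the transmitted-light count per cell after staining divided by that just after fixation. This check matters because support for the recipe is limited to a single line and marker. Before crediting bare cells to the drug, look for pits by scanning electron microscopy, using a deliberately stripped coverslip as a reference.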